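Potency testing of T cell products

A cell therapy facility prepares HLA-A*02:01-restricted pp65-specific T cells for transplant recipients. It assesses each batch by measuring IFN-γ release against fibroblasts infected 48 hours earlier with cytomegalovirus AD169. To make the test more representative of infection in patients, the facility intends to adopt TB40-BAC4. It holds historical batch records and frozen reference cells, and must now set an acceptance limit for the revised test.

Before setting any limit, establish that the new targets display the epitope. A functional product may release only background IFN-γ when it first meets TB40-BAC4-infected fibroblasts at 48 hours. Even a generously lowered AD169 limit could then reject good batches.

The absence of US2, US3 and US6 from TB40-BAC4 offers no assurance, and neither does treating the targets with IFN-γ. The virus retains US11, to which HLA-A*02:01 is sensitive. AD169 probably conceals this sensitivity by delivering so much pp65 that presentation precedes evasion.

Qualify the test in five steps.

1. Select fibroblasts carrying HLA-A*02:01 and HLA-C*07:02. The latter largely resists US11, and HLA-C*07:01 cannot replace it.
2. Prepare uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected targets from that line, and test the reference cells on each.
3. In parallel, test an HLA-C*07:02-restricted IE-1 clone. Strengthen this control by giving targets 300 U/mL IFN-γ for 72 hours before infection, and wash before co-culture.
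4. Measure the product's TB40-BAC4 supernatants undiluted, keeping dilution series for positive controls.
5. Express each response as (infected − uninfected) / (peptide-loaded − uninfected).

A value near zero, with working peptide and HLA-C controls, indicates poor presentation of the pp65 epitope. Such targets cannot distinguish good batches from bad ones. If both effectors respond only to peptide, verify infection by IE-1 staining. Assigning the loss to US11 would require a matched virus without it.

This loss rests on limited evidence, its mechanism is inferred, and experience varies between laboratories. Clinical-like strains can stimulate pp65-specific cells in other formats. Receptor-engineered T cells added at infection can respond to TB40, and a highly active line can degranulate against Merlin-infected fibroblasts. The facility should therefore vary timing, virus dose and effector type one at a time with a single stock. Earlier addition may not be enough, and a limit should be set only once reference cells give a reproducible signal.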